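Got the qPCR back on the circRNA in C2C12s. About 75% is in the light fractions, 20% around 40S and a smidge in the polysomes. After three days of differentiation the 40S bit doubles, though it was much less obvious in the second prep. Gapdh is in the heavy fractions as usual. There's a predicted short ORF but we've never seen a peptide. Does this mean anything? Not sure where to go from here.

So far this looks like a mostly untranslated circRNA, and I wouldn't read much into the 40S change yet. Plenty of RNA-protein complexes sediment there without any ribosome, and the doubling hasn't clearly repeated. A translated short ORF would more likely put it with 80S or light polysomes.

I'd do three fresh, paired preps at day 0 and day 3, checking myogenin or myosin heavy chain, since uneven differentiation could explain your second prep. Add a spike-in to each fraction before extraction and keep 40S, 60S, 80S and light polysomes separate. If you haven't already, sequence the junction amplicon and confirm RNase R resistance.

Include a puromycin arm, using 100 µg/ml for 30 minutes without cycloheximide, with Gapdh as the positive control. If the polysomal smidge reproducibly moves lighter, translation is worth pursuing with a tagged ORF and a start codon mutant. Add a construct that cannot circularise, because linear by-products often make the peptide.

If only the 40S increase holds up, a pulldown with a junction antisense probe, checked for 18S and bound proteins, should tell you what it is travelling with. If neither holds, I'd drop the translation idea and ask whether knocking down the circle affects differentiation.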